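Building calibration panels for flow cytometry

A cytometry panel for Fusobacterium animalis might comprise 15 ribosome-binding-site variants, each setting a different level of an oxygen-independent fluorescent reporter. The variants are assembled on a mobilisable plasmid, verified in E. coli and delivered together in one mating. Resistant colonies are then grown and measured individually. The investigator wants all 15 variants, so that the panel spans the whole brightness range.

Transfer limits such a panel. Fifteen variants require about 15 × ln(300), or 86, independent transconjugants. At untreated efficiencies of 10^-8 to 10^-7, this demands roughly one to nine billion recipients.

Suspend those recipients in 12% (vol/vol) ethanol for 15 minutes and rinse them before introducing the donor. An improvement near fourfold is plausible, while borrowing the 42°C shock used for other bacteria may bring none. Because support comes from only one strain, first compare both stresses with untreated cells in replicate, checking viability and total colony yield.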